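Culturing plant tissue with Agrobacterium is meant to introduce new genes, and usually takes two or three days. Impatiens bud clusters need about six, for no established reason, so the standard procedure mislabels them as unreceptive.

Early lever training is meant to identify rats that will work for nicotine. Some single out the drug lever only later, possibly because random pressing initially earns enough, and are wrongly dropped. Both screens reject slow candidates together with hopeless ones.

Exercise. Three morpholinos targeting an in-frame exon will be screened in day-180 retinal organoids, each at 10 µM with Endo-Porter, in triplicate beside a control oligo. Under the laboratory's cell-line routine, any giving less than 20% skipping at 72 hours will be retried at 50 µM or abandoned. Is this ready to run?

Solution. The pass mark falls due on a date set by faster cells, so it selects for speed as much as for ability. The oligos are in the position of the buds and the rats, and good ones are likely to be rejected or pushed to a harmful dose.

Revise it. Skipping in mature retinal organoids can develop over weeks. As provisional guides, one 10 µM dose reaches about a third by week four, and weekly doses exceed half. Keep all three candidates, compare single and weekly dosing, and apply the pass mark at four weeks. Replace the 50 µM retry, which lies in the toxic range, with longer treatment at 10 µM.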